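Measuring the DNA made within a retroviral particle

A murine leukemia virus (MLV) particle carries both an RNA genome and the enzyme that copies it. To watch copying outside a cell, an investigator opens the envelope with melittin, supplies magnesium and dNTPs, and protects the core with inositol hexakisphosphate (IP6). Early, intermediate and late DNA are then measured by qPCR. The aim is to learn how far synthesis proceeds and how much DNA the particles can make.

A result from these ingredients alone would make competent particles look defective, particularly in making long DNA. Efficient synthesis also requires millimolar ribonucleotides. Either ATP or CTP at 6.7 mM meets this need. GTP, UTP and excess IP6 stabilize the core but do not restore full activity, so conditions must be judged by DNA yield.

Use final concentrations of 6.7 mM neutralized ATP, 25 mM Tris (pH 7.4), 75 mM NaCl, 3.3 mM MgCl₂, 40 µM IP6 and 6.25 µg/mL melittin. Supply dATP, dCTP, dGTP and dTTP at 52, 60, 46 and 80 µM, respectively. After treating the particles with DNase and inactivating it, incubate 8 µL in a 20 µL reaction for 10 hours at 37 °C. Purify the DNA on a column before qPCR, and verify long products by endpoint PCR.

Why ribonucleotides help is unknown, and the requirement may change with dNTP concentration, free magnesium or the virus used. A parallel reaction without ATP tests it directly.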